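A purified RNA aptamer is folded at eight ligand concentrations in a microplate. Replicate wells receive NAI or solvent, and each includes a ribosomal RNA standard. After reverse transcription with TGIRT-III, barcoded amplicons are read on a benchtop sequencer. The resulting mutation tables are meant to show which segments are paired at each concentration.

An adduct is counted only if it forms and is then copied as a mutation. The treated-minus-control rate at position i is therefore roughly d(i) = k(b) × f(i), where f is flexibility and k combines both efficiencies for base b.

Shared normalization divides everything by one constant, leaving differences in k intact. Other SHAPE protocols suggest a large k for adenine, but with NAI and TGIRT-III it can be the smallest. Plates and amplicons change neither reagent nor enzyme, so a flexible adenine may look paired here too.

Because the evidence is slim, estimate the deficit directly. Accessible, unpaired positions in the standard should have broadly similar f. Among those with at least 1,000 reads in both libraries, calculate R = mean d(adenine) / mean d(other bases). A reproducible R well below one suggests a small k.

Normalizing each base separately approximately cancels k but also scales noise. Use it only if adenine distinguishes pairing and the standard's structure is recovered better. If adenine is uninformative, drop its constraints. Segment averages also retain k, so repeat comparisons between segments without adenines.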